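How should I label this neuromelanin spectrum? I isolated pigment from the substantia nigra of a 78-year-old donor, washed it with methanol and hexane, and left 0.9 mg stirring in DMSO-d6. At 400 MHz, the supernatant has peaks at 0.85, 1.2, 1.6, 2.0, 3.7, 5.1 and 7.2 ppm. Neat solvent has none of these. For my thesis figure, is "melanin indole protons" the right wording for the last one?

Your spectrum comes from the 5% or so of pigment that dissolves, plus whatever loose material DMSO rinses off the entire pellet. Traces are therefore exaggerated, and neat solvent cannot expose them. The 7.2 ppm peak normally disappears within two or three extractions, so leave that label off. Melanin proper is proton-poor and effectively invisible here.

Before labelling anything, return to the same pellet. Add 0.7 mL of fresh DMSO-d6, stir very slowly for 48 hours, and centrifuge. Skip the sonicator. Collect roughly 8,000 WATERGATE scans on the supernatant, and repeat until you have three or four identically recorded extracts to overlay. Your 3.7 ppm peak, probably associated protein, should fade too.

Follow with a water-suppressed DOSY, trying a 200 ms diffusion time, 2 ms gradients and 32 strengths. Anything quicker than the 5.1 ppm peak is doubtful.

You will probably end up labelling 1.6, 2.0 and 5.1 ppm as dolichol. Check that 5.1 correlates with 2.0 ppm in COSY and with carbon near 125 ppm in HSQC. The 0.85 and 1.2 ppm signals indicate other, saturated chains.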